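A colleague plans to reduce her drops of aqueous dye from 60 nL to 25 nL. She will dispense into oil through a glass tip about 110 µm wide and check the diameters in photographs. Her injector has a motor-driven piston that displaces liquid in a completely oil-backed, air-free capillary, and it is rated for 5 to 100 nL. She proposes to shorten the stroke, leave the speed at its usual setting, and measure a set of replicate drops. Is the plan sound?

Yes, shortening the stroke is the right adjustment.

Getting a small dose takes more thought when timed pulses from a diaphragm air pump drive watery liquid through a tip of this size. On that equipment, turning down the pressure means using longer pulses for stable ejection, which roughly doubles the smallest repeatable volume. There one starts at maximum pressure and looks for the shortest stable pulse.

Her instrument has a piston acting on a liquid-filled capillary. The dose is set by piston area multiplied by travel, so there is no air pressure to trade against pulse length. Her 25 nL target also sits comfortably inside the rated range. She has no reason to run the motor flat out or to compare drive levels.

She should set the stroke for 25 nL, photograph replicate drops beside a scale, and calculate V = πd³/6 for the round, unbroken ones. They should measure about 363 µm across. With that routine check, which she has already included, the plan can go ahead as written.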